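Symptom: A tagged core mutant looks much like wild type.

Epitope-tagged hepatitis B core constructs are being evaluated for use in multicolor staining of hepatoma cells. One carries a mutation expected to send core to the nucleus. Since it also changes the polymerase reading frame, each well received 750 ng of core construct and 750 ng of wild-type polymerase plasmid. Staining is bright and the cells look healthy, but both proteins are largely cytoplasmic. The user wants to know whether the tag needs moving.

Possible cause: Abundant polymerase favors cytoplasmic core and can mask nuclear accumulation. Moving the tag would leave that problem in place.

Remedy: Repeat with a polymerase mass under 20% of the core plasmid mass. Keep core at 750 ng and compare 0, 25, 50 and 100 ng of polymerase with the original 750 ng. Bring every mixture to 1,500 ng with empty vector. Nuclear staining that returns at the lower doses implicates polymerase, so adopt one of those doses. If the tagged mutant stays cytoplasmic without polymerase while its untagged version is nuclear, suspect the tag.

Controls: Find out how your wild type behaves over several doses and harvest times, because low or early expression can leave it nuclear too. Read each mutant against wild type given the same DNA amounts, fixed together and stained with the same antibody. Rule out unequal expression on a Western blot.

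Limits: The 20% figure reflects experience with a single polymerase construct in Huh7 cells. Tagged proteins may differ, and a stronger promoter may call for less, so let your titration decide.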